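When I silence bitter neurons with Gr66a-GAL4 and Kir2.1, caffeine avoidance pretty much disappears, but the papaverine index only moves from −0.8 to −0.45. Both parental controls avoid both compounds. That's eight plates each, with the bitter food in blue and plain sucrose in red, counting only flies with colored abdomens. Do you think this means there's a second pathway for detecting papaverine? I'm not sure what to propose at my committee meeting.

Not yet. If your blue is indigo carmine, papaverine can make it less visible over time. Papaverine feeders then look unfed and mixed feeders look red, so even indifferent flies can seem to avoid it. Your caffeine result doesn't control for that.

Before the meeting, repeat with sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose, without swapping. Measure dye bias on sucrose-only plates, and report the fraction colored.

If avoidance remains, papaverine may simply be the stronger stimulus and get through incomplete silencing. I'd run dose series of both compounds in silenced flies and parental controls, with matched solvent. If papaverine avoidance persists at doses where controls dislike both equally, you have a good case.

Then propose testing whether papaverine inhibits sugar neurons, as several bitter compounds do, using tip recordings or calcium imaging with sucrose alone versus sucrose plus papaverine. Proboscis extension in silenced flies is a quick first look. If sugar responses are intact, turn to Gr66a-negative pharyngeal neurons or effects after ingestion, which should build over time.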